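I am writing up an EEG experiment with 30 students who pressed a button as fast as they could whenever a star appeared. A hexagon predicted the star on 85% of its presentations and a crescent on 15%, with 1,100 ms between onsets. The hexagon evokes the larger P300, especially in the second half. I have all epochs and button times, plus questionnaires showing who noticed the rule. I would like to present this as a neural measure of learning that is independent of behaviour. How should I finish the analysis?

Your claim depends on two comparisons: different shapes at equal speed, and the same shape at different speeds. Students who know the rule act on it only some of the time, and the larger P300 may belong to those prepared, fast trials. A simple subtraction could then miss knowledge in a cautious student entirely.

1. Attach a response time (RT) to every cue followed by a correctly detected star. Keep the session halves separate, and likewise aware and unaware students.

2. Extract mean parieto-occipital amplitude at 300–600 ms. Also extract the central contingent negative variation at 600–900 ms as a marker of preparation. Both windows close before your star appears.

3. Within each student, pair each crescent trial with an unused hexagon trial whose RT is within 5 ms, choosing the candidate nearest in time. Calculate mean(hexagon − crescent). Repeat at 10 and 15 ms.

4. Split each student's hexagon trials into RT thirds, pair trials from the fastest and slowest thirds, and calculate mean(fast − slow). A similar effect in unaware students would suggest general alertness.

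5. Set both results beside the unmatched difference, with confidence intervals from resampling students. Use cluster-based permutation tests for other times and electrodes.

6. Inspect the leftover RT gap and who supplied the pairs, since matching favours students who ignore the shapes. Stars after crescents are rare, so distrust individual scores. If you had to pair across students, rerun without those pairs. If the RT distributions barely overlap, matching cannot answer your question.

A matched effect that holds at all three tolerances supports cue sensitivity beyond speed. If it vanishes and the fast–slow contrast resembles your original effect, describe the P300 as proactive cue use and rely on the questionnaires for knowledge. That outcome would neither exclude a small knowledge signal nor establish causation. The evidence is modest and differs among labs, so see which pattern your students show before writing the claim.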